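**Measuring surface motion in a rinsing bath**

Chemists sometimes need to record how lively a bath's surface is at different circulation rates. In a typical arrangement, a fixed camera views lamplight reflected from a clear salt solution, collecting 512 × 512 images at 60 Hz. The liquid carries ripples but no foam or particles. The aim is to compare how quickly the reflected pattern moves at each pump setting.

Use a Kanade-Lucas-Tomasi tracker with a very wide window and a single pyramid level. In MATLAB, write:

```matlab
tracker = vision.PointTracker('BlockSize', [129 129], ...
    'NumPyramidLevels', 1, 'MaxBidirectionalError', 8);
```

A deforming surface seems to call for small patches. However, even the standard 31 × 31 patch with three levels can leap to a wrong location, probably because one changing ripple resembles another. A wide patch combines evidence from many ripples, while a single level discourages distant matches.

The last argument limits how far a point tracked forward and then backward may land from its origin. The quarter-pixel tolerance suitable for solids can eliminate most trajectories on water.

Detect minimum-eigenvalue features on many starting frames, follow them for 32 frames in each direction, and calculate v(t) = x(t+1) − x(t).

These values have only informal support from water footage, so inspect your own tracks for leaps and count the survivors. Remember that wide patches blur fine motion, overlapping patches are not independent, and the pattern's velocity need not equal the liquid's.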